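How much does a quiet indicator prove? I've been reading about kidney cells grown in perfused chips, where injury is tracked by KIM-1 protein in the outflow. Some compounds kill cells without raising it, possibly by reducing its shedding, even though the positive control raises it perfectly well.

Coral testing has a comparable gap. Fragments exposed to the solvent dimethylformamide can stay alive and fully coloured while expelling their digestive filaments, and nobody knows the mechanism. What links the two is a matter of logic: harm registers only if it takes the route being watched.

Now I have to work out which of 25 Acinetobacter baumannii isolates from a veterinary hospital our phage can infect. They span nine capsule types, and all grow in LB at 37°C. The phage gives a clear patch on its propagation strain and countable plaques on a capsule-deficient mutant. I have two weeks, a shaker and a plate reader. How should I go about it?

Plaques would be my KIM-1, needing steps beyond the event itself, and falling optical density would be my bleaching, needing gross damage. Either could shorten the host list. Indeed, a plaque rule would reject the very strain we grow the phage on. Unlike the coral workers, I can't just look more closely at the same specimen, because A. baumannii can support replication in broth with nothing showing on agar. That difference is unexplained.

I'll spot dilutions first, accept discrete plaques, and leave both blanks and plain clearing undecided. Those isolates go 1:100 into 6 ml LB with about 10^4 PFU/ml, in triplicate, for three days with daily 1:100 transfers. I'll titre filtrates on the mutant, where I can count plaques. Phage alone will measure carryover, bacteria alone will reveal prophages or inhibitors, and the propagation strain will be my known host. With those in order, titres persisting well above carryover will count as replication in liquid.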